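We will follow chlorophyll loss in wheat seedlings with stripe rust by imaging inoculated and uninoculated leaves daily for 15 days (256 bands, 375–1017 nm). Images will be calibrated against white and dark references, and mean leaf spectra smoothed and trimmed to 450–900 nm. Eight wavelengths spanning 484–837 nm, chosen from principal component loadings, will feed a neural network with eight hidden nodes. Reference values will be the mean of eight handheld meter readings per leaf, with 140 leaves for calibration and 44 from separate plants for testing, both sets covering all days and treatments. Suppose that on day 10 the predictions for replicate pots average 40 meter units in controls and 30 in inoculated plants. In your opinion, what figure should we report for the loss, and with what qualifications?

Let's start with what the network can lose. We go from roughly 180 usable bands to eight, but chlorophyll's spectral features are tens of nanometres wide, so neighbouring bands largely repeat each other. Red absorption nearly saturates in green leaves, while the green and red-edge regions stay responsive. We might roughly expect errors of two or three units per leaf, against a ten-unit gap. To erase that gap, we would need a large treatment-dependent bias, which the 44 test leaves would expose. Any shrinkage towards the mean would slightly understate the loss.

Next we ask what the meter measures. It reads red against near-infrared transmission, and each unit represents somewhat more chlorophyll at higher readings. A 25% fall in readings could therefore mean roughly 30–35% less extractable pigment. Rust also makes leaves patchy, but eight well-spread readings give a reasonable leaf average.

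We should report a loss of 10 meter units, or 25% relative to same-day controls, on day 10. We should describe it as a leaf-averaged, image-predicted chlorophyll index, giving the interval across pots and the test error and bias for each treatment. A percentage loss of actual chlorophyll would need calibration against extracts.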